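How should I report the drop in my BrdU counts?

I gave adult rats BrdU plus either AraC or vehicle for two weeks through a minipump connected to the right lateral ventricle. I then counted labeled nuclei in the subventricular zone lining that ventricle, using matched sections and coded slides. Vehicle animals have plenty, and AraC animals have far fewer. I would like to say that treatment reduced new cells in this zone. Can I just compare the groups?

Most people would start by comparing mean counts, and here that is right. Ventricular infusion can mislead when the target is lateral, like the medial amygdala, because both drugs may miss its progenitors. You would then need systemic BrdU and separate proof of local suppression. Your cells divide right beside the infused ventricle, so that concern does not apply.

Calculate 1 − (mean AraC count ÷ mean vehicle count), treating each rat as one observation. Report it with a confidence interval as the reduction in newly labeled subventricular cells.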